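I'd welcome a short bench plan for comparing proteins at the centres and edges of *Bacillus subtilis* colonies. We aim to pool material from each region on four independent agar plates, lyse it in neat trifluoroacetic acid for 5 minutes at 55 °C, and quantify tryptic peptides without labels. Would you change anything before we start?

Your lysis can stay. It sharply reduces peptide identifications in agar-grown *S. aureus* DSM 20231, even though killing and yield appear satisfactory, but you have *B. subtilis*, where it works well.

For each region, wash cells amounting to 2 mL at OD600 = 1. Add 50 µL of acid, incubate as you propose, and quench with 450 µL of 2 M Tris base. Include the standard plating for inactivation. Then reduce, alkylate, digest and desalt, run equal peptide loads, and analyse centre and edge as pairs from each plate.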